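A proteomics researcher would naturally assume that a biotin-tagged section is spent once it has been colour-stained using avidin, which covers the tags needed for protein capture. Yet sections developed with Deep Space Black and extracted in hot detergent give much the same protein profiles as unstained ones, probably because the avidin denatures while the biotin stays attached.

The general point is that a small, tethered label may remain detectable after processing that ought to have silenced it.

**Exercise**

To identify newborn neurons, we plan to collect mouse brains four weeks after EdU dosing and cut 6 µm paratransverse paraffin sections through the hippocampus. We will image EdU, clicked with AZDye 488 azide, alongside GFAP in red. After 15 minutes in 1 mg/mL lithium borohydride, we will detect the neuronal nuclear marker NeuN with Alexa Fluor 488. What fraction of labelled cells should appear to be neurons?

**Solution**

The design works only if one tethered label falls silent before another is read, and that cannot be assumed. The dye on DNA is like the biotin on protein, and the bleach is like the staining and extraction. But whereas lasting biotin saves a sample, lasting dye impersonates NeuN. Expect an apparent neuronal fraction approaching 100%, with labelled glia and progenitors wrongly included.

The particular fact, whose mechanism is unknown, is that clicked AZDye 488 stays bright in mouse paraffin sections even after a second borohydride treatment, though comparable dyes on antibodies are extinguished. Assign NeuN to far red and reserve green after the click. Alternatively, image NeuN first, bleach, verify that no signal remains, and click last, since borohydride beforehand does not noticeably hinder EdU detection.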